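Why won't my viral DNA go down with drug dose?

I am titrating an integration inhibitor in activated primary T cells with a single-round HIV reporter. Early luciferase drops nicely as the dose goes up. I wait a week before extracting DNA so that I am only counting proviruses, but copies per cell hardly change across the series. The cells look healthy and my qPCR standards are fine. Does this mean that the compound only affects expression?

Best answer: Not necessarily, because the wait can hide a real integration block. Cells expressing the reporter seem to be outgrown, so your control loses proviruses while drug-silenced ones stay. Changing assays on your week-old samples won't undo that.

Rerun with nested Alu-LTR qPCR, normalized to a single-copy gene, around day 3, and fit treated over vehicle. Assay the same cultures around day 7, then divide late copies by early copies for each dose. If higher doses retain more, your flat curve reflects selection. This explanation rests on few donors, so that check matters.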